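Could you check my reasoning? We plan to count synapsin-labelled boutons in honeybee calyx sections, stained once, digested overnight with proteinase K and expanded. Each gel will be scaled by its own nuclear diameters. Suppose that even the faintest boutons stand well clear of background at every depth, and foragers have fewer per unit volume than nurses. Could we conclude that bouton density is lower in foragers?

Unequal swelling is the obvious objection, but scaling each gel separately deals with it.

Your labelling all comes before a destructive step, which is where people tend to write off signal that could still be had. Small, firmly held features often outlast such treatment, much as the exon junction complex stays clamped on RNA in a detergent that strips looser partners. In digested bee brain, enough remains for a second antibody round to brighten dim images, so stopping after one can leave structures uncounted.

That costs you something only when structures are too faint to score, and yours would all be clearly visible. Keep the single staining round, expand through six 15-minute water changes, and divide each imaged volume by the cube of its expansion factor. If the difference holds across bees, report the lower density.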